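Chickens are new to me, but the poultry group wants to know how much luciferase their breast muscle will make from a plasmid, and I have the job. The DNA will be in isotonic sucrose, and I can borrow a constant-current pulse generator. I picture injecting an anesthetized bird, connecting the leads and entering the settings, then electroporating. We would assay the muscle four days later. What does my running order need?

The light I measure will come from DNA that enters fibers because of the pulses, so conditions at that moment count. In living mouse muscle, sucrose lowers local conductance only briefly, and at constant current a one-minute wait roughly halves expression. Recovering conductance probably does this by weakening the field. The cost in chickens is unsettled, but I'll assume timing matters, since reordering my steps is free. I'll connect and program the generator before the needle goes in, then pulse each bird the moment its injection ends.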